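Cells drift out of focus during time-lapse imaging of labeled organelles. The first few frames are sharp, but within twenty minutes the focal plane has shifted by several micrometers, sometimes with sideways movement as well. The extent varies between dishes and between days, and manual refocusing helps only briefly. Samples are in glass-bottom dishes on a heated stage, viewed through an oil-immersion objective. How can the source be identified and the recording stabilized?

Thermal drift is the likeliest cause, because the oil couples the warm dish to a cooler objective. Warm the microscope for two hours, use an objective heater or enclosure at the sample temperature, and let the mounted dish settle for 30 minutes. Use prewarmed medium and oil rated for 37 °C if working there, and shield the stage from air conditioning.

Next comes dish movement, particularly given the sideways shifts. Clamp the dish flat, remove oil from its rim, and relieve any tension from tubing or cables. Heater cycling can also flex the glass, while a slipping focus drive needs its tension adjusted or a service.

To distinguish these, dry fluorescent beads onto a dish, add medium, and collect a small z-stack every minute for an hour, first with everything cold and then heated. Drift that appears with heating and levels off is thermal, and oscillation suggests heater or room temperature cycling. Jumps or changes on reseating implicate the mounting, whereas steady creep when cold points to the drive or stage. If the beads stay still, the cells are moving or detaching, so check coating and illumination dose.

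Once the system has settled, engage hardware focus lock if available. Otherwise, use transmitted-light autofocus or stacks with a few micrometers of margin, and correct lateral drift afterward in Fiji.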